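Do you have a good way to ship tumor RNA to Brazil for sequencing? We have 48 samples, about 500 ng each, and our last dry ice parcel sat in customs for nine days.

I'd dry the RNA in stabilization tubes, such as GenTegra-RNA, and ship at room temperature. These are designed to protect RNA for weeks in transit, so another nine days in customs should be fine.

Record concentration and RIN or DV200 first. If the library prep allows, send about 250 ng and keep the rest at −80 °C. Dry completely in a SpeedVac without heat, following the manufacturer's instructions, then seal in a foil pouch with desiccant, since moisture is the main threat. Agree on the rehydration volume with the facility so the samples aren't too dilute, and have them repeat QC. Sending three or four expendable RNAs first will test both recovery and the route.

Have the recipient confirm the import paperwork before anything leaves, including ANVISA requirements, ethics approvals and the material transfer agreement. Their import office or broker should approve the invoice wording, such as "purified human RNA, noninfectious, for research only," because mismatched documents commonly cause holds.

If you can't get the tubes, RNA precipitated with 0.1 volume of 3 M sodium acetate, 2.5 to 3 volumes of ethanol and glycogen also travels well, although ethanol falls under dangerous goods rules and you may lose some material. If the facility insists on frozen RNA, use a specialist such as World Courier and get written confirmation that they replenish dry ice during customs holds.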